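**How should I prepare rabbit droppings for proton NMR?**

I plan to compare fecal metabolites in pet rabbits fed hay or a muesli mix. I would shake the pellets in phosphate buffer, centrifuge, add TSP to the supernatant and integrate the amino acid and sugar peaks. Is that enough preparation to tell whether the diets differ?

**Best answer**

I would add ultrafiltration. Unfiltered rat and chicken fecal water has a broad, variable background, probably from macromolecules, which integration counts as metabolite. Small peaks suffer most. This isn't established for rabbits, but plan for it.

Remove glycerol from 3 kDa filters with ten washes of 500 μL water (14,000 × g, 5 minutes each). Spin 350 μL of supernatant through at 14,000 × g for 30 minutes at 4 °C. Filters may retain metabolites, so for absolute concentrations, spike beforehand to measure recovery. Compare your diets using filtrates throughout.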